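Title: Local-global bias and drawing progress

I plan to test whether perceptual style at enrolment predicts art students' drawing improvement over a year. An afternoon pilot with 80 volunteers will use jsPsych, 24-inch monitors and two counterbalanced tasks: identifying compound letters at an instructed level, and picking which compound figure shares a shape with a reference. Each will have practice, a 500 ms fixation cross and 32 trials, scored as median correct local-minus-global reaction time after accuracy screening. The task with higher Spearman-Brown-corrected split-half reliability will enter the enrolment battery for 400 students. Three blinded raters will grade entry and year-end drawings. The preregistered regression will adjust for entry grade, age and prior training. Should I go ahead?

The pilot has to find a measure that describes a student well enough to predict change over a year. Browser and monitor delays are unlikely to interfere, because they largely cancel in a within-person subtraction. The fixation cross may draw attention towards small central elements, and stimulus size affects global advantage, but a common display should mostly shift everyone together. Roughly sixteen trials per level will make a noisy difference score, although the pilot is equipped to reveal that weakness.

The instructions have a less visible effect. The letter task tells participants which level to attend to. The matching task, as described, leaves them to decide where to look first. The tasks may therefore measure different things, so is there any reason to assume that both last equally well? How readily someone attends to an instructed level could depend on that afternoon's alertness or attentional set. Both halves of the session would share that state, so the letter task could show high split-half reliability yet rank people differently a week later. Meanwhile, a lasting spontaneous preference could look mediocre when each half has at most eight trials per median. One afternoon cannot distinguish these possibilities, and the rule risks discarding the more stable measure. Neither 400 students nor the planned adjustments would rescue a predictor that mostly records a passing state.

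The study should go ahead with one change: repeat both tasks in the same volunteers one to two weeks later, and choose on test-retest reliability, even if the split-half ranking disagrees.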